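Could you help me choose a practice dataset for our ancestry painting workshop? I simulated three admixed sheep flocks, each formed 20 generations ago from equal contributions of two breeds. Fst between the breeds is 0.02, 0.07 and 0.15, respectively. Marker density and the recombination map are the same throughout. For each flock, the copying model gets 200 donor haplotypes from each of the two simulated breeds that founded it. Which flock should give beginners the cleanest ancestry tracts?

Use the flock with Fst of 0.15. Divergence can be a poor guide when donors are stand-ins for unsampled sources, because panels about equally related to both sources give the model little to tell them apart. Your donors come from the founding breeds themselves, and you have held the date, proportions and panel sizes constant. Greater divergence should therefore give more distinguishable haplotypes and better calls. Run the painting as usual, then calculate the squared correlation between inferred and true simulated ancestry to confirm that it is clean enough for your class.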